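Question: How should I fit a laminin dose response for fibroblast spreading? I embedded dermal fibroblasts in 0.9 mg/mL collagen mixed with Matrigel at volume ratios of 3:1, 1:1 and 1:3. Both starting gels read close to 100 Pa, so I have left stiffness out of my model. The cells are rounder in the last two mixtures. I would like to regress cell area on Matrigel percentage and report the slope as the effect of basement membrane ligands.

Best answer: Your series arose by replacing collagen with Matrigel, so every ligand increase also thinned the fibril network. Dilution and lost connections tend to beat reinforcement. Your 3:1 gel probably stays near 100 Pa, while the other two probably fall below both starting gels, exactly where your cells round up. This pattern is not widely tested, so measure G′ in triplicate for each mixture. If they soften, your slope combines ligand, stiffness and connectivity effects. Rebuild the series at fixed final collagen using a stronger stock, and remeasure before fitting.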